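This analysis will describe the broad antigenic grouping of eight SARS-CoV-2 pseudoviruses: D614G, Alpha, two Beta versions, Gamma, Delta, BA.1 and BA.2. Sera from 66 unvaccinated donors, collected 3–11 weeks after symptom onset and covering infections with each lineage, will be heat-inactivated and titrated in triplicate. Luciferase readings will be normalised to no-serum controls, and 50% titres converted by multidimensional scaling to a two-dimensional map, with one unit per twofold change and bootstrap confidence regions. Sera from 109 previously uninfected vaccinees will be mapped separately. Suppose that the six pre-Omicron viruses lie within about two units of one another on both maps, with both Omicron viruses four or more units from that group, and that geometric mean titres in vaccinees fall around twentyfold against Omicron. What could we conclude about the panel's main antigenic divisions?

Antigenic mapping places viruses and sera so that each virus–serum distance matches, as closely as possible, the number of twofold steps below that serum's highest titre. Large differences shared by many sera dominate the fit, while small differences among neighbours are placed less precisely.

Restricting the map to two dimensions could compress or stretch some distances. To change the main grouping, however, it would have to create a gap of four units, or sixteenfold, where little difference exists, or conceal a similarly large split among the earlier viruses, and do so in two separate serum sets. That is unlikely with only eight viruses and convalescent sera raised against every lineage. Moreover, the twentyfold fall in vaccinee titres equals about 4.3 units and is calculated without any mapping, so the Omicron gap is already present in the measurements. An extra dimension might shift individual positions, but it would not remove that gap.

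We would therefore conclude that the panel's main antigenic division lies between the pre-Omicron viruses and Omicron. D614G, Alpha, both Beta versions, Gamma and Delta form one broad group, with internal differences of up to about fourfold. BA.1 and BA.2 both lie well outside it, whether judged by infection or vaccine sera, and substantially escape vaccine-induced neutralisation. How closely those two resemble each other will be read from their own separation and bootstrap regions, chiefly on the convalescent map.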